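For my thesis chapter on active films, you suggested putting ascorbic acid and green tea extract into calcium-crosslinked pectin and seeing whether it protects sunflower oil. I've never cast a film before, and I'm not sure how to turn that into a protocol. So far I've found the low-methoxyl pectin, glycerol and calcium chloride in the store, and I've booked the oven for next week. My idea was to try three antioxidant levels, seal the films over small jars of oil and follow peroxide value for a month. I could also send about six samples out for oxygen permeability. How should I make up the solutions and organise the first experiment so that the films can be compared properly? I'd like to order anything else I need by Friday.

I'd make one base recipe, vary only the antioxidant, and spend next week practising before starting the oil. Per 100 mL, sprinkle 2 g pectin into 70 mL deionised water at 70 °C, stir until dissolved and add 0.6 g glycerol. While hot, drip in 34 mg calcium propionate (or 20 mg anhydrous calcium chloride) dissolved in 20 mL water, halving the dose if lumps form. Cool to about 40 °C, add the antioxidants in the last 10 mL, and adjust every batch to pH 4.5. Let bubbles clear, pour 20 g per levelled 9 cm polystyrene dish and dry at 35 to 40 °C for about a day. Peel, condition in the dark for 48 hours over saturated magnesium nitrate (about 53% RH), and measure thickness at five points.

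I'd choose propionate because chloride lowers the pH, leaving fewer ionised carboxyls for calcium to bridge, which can weaken the oxygen barrier. The benefit varies between formulations and may be small once pH is adjusted, so check it with three extra jars under antioxidant-free chloride films.

Use zero, 2.5, 5 and 10% total antioxidant on pectin mass, split equally between ascorbic acid and tea extract, with three independently made batches of each. Add open and foil-sealed jars in triplicate, giving 21 jars with the chloride controls. Fill each with the same mass of oil from one bottle, clamp the film under a holed lid with a gasket, and store in the dark at 40 °C. Measure peroxide value on days 0, 7, 14, 21 and 28. Ideally, prepare a separate set of jars for each date, since opening admits oxygen and can tear films.

Films that don't touch the oil protect it only by blocking or scavenging oxygen, and the air already inside can mask differences, so keep headspace small and equal, and flush with nitrogen if possible. For permeability, send three zero and three 10% films, tested at 23 °C and 50% RH, and ask about specimen size before casting.

By Friday, order the two antioxidants, calcium propionate, additive-free sunflower oil, dishes, jars, gaskets, magnesium nitrate and a peroxide value kit or titration reagents. Borrow a micrometer, and book an incubator for the full month too.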